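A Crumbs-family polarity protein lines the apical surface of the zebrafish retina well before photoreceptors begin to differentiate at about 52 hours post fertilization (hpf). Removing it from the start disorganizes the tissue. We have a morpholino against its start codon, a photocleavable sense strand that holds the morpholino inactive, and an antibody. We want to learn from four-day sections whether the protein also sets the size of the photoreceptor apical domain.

The sections reflect how much protein the cells had while differentiating, so work backward from that amount.

Let light arrive at time U, and let release and target binding take a time d. Until U + d, protein stays near its starting level, P0. Assuming a complete block and first-order loss with half-life h, the level afterward is

P(t) = P0 × 2^(−(t − U − d)/h).

Suppose a defect requires the protein to fall to a fraction f of P0 by the onset time T. Setting P(T) = f × P0 and solving gives

U = T − L, where L = d + h × log2(1/f).

Falling to a quarter therefore costs two half-lives on top of the binding delay. Irradiating just before T leaves nearly all the protein in place and makes a necessary gene look dispensable. For photoreceptor polarity proteins, even ten hours is likely to be too short. The same slow decline probably explains why early irradiation can spare layering.

This leads to the following procedure.

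1. Start with L near 22 hours, so U = 52 − 22 = 30 hpf. This choice matters most. It is a working estimate, since d, h and f are unmeasured and the cause of the lag is unconfirmed.
2. Anneal morpholino and sense strand at about 1:1. Find an exposure that reproduces the conventional knockdown when given at 5 hpf, which may take about 20 minutes.
3. Pilot 24, 30, 36 and 42 hpf, and select the latest time giving a robust phenotype with intact layers. Stain at 52 hpf to check depletion.
4. Raise injected, unirradiated siblings until fixation to detect leakage.
5. Count photoreceptors, since knockdown can also reduce their number. Then divide the distance from the outer limiting membrane to the inner segment tip by the distance from the outer plexiform layer to that tip, and report this fraction with the counts.
6. For later intervention, inhibit the protein directly if an inhibitor exists, which removes the wait for decay.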